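Why might picking the highest scorers fail to deliver the quality you wanted? In reward-learning experiments, people who choose the lower-valued option are scored as explorers. Once the rewards reverse, stubborn attachment to the previous winner raises that score, so the top scorers may merely be the most habitual.

In protein assays, a dye-tagged probe reports binding by rotating more slowly. Nucleic acids in the sample also raise the reading, probably through viscosity, so the strongest signal need not mean the most protein. Each ranking partly sorts on a bystander trait.

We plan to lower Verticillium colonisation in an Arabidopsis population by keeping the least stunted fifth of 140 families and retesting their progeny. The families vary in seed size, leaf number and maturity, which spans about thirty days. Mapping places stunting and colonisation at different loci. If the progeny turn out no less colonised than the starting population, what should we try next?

Selection through an indirect score enriches everything that lifts that score, and selecting harder only enriches it further. Our bystander, corresponding to habit or nucleic acid, is fast development. In this system, slow families tend to be more stunted and less colonised. Keeping only the best-looking fifth therefore mildly favours fungal spread and throws away useful slow families.

Traits at different loci can still be correlated, here at about +0.3 between relative height and colonisation, probably through timing. Return to the full population and test that path.

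1. Record days to maturity in mock-inoculated plants.
2. Divide inoculated height by mock height, and plate shoot tips at first fruit maturity.
3. Multiply maturity's correlations with the two traits, and compare the product with their observed correlation.
4. Calculate their partial correlation controlling for maturity, bootstrapping families. It should approach zero if timing accounts for the association.
5. Reselect on measured colonisation, treating stunting as a separate target.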